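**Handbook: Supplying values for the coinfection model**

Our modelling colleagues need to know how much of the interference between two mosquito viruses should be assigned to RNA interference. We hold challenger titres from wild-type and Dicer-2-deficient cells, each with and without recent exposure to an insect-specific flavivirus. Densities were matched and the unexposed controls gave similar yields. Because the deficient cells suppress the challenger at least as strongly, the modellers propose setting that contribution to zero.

1. Withhold the zero. The first virus can severely injure Dicer-2-deficient cells, and the resulting low yields can disguise a missing mechanism.
2. Track both lines with that virus alone until the original harvest time, since matched densities and unexposed controls cannot detect its later effects.
3. Examine the monolayers and compute 100 × infected MTT signal / mock MTT signal per line, because appearance can understate harm.
4. Release an estimate only if the lines are similarly healthy. Otherwise, enter "undetermined", or the model may treat cell death as proof that RNA interference contributes nothing.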